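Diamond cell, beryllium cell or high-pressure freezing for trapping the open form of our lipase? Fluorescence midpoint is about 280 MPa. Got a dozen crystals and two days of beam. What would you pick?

I'd pick the diamond cell. You'll want about 350 to 400 MPa to get well past that midpoint, whereas beryllium cells and standard high-pressure freezing generally stop around 200 MPa.

Use two crystals for ambient references, three to find the lattice's limit in 50 MPa steps, and the rest for data at the highest useful pressure, varying orientation for completeness. If diffraction dies near the transition, hold a fresh crystal through the first night at roughly two-thirds of the failure pressure, then retry, as the lattice may need time to adjust. Check maps early, since the fluorescence change may not be lid opening, and packing may block the lid.

Freezing is better only if you can access a rig reaching those pressures and radiation damage is limiting. If the lid stays shut, co-crystallize with an inhibitor or detergent. Practise loading on lysozyme before you travel.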